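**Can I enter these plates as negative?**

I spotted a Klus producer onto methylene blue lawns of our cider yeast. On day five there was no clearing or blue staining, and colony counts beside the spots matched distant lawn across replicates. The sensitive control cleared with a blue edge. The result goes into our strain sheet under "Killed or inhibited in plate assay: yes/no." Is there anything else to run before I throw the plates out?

You can enter "no" and discard them. Longer incubation, microscopy and a cured producer become necessary when you are asking whether a yeast responds at all, because a late white halo of elongated cells can develop without any killing. Your sheet asks only whether the strain was killed or inhibited. Clearing, staining and colony counts measure exactly that, and your sensitive control shows that the assay worked. Conventional scoring is sufficient here. Record "no killing or inhibition detected," together with the medium, pH, temperature and day of reading.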